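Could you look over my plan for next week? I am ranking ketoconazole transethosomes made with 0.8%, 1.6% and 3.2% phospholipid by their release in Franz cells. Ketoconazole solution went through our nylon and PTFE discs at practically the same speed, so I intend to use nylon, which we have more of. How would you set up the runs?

Each receptor reading arises from drug leaving the formulation and then crossing a disc, where associated vesicles may slow it. Matching solution rates therefore cannot guarantee matching rankings, and a wide solution-to-formulation gap may be the disc's doing.

Run all three formulations, especially the 3.2%, on both materials at equal pore size, with about six replicates. Compare slopes against square-root time, lags and drug extracted from the used discs. Between-membrane rate ratios that shift with composition beyond scatter signal interference. Reject a material that combines slower release, longer lag and higher retention.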